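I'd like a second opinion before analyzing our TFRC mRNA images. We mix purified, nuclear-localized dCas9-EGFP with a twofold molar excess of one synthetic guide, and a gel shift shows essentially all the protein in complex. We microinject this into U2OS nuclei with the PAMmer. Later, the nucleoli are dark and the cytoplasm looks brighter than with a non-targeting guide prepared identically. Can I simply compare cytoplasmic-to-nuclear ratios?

Yes, you can. This kind of imaging runs into trouble when cells make more dCas9 than they have guide to load, as can happen with CMV-driven protein and one U6 cassette. Extra cassettes and inducible expression address that imbalance. Your protein goes in already loaded, as the gel shift shows, and the dark nucleoli agree. Keep your preparation as it is.

Image both groups at the same interval after injection, using identical settings and avoiding saturated pixels. Exclude damaged cells and those in which the injection spilled into the cytoplasm, applying the same rules to each group.

Outline the two compartments and measure background in a cell-free area. Subtract it from each mean intensity, then divide the cytoplasmic value by the nuclear one. Aim for about 100 cells per group, spread over independent sessions.

A higher ratio with the TFRC guide is consistent with export on the transcript. To establish specificity, make the usual checks for smFISH colocalization and weaker signal with a PAM-proximal mismatch. Also confirm that TFRC RNA and protein levels are unaffected.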